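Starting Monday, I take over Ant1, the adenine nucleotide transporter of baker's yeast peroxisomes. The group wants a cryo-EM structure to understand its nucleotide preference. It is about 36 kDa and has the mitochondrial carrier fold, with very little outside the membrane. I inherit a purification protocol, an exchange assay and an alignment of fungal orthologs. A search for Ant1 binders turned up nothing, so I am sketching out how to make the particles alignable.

The decisive move is to widen my binder search to the whole fold, because I can bring the epitope along with the binder. Mammalian uncoupling protein 1 works in another organelle, but it shares this architecture, and its nanobody binds mostly the loop between helices 4 and 5. Inserting BRIL would be the routine choice, yet any hinge motion at the fusion would wash out Ant1 during averaging.

My alignment and a few test mutants will show whether Ant1's loop is similar in length, unconserved and dispensable. If it isn't, BRIL is the fallback. If it is, I'll overlay the models and splice in the full donor segment, some 20 residues, where the backbones track together, with no linker or register shift. I'll also recreate the donor's supporting and nanobody-contacting residues nearby.

The nanobody alone is too small, so it gets TC-Nb4's NabFab-binding framework positions. Chimera, nanobody, NabFab and the anti-Fab elbow nanobody must run as one peak.

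A fungal carrier is an extrapolation. I'll want near-wild-type expression and exchange, then clear detail in Ant1's own helices, and I'll label the loop as engineered.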